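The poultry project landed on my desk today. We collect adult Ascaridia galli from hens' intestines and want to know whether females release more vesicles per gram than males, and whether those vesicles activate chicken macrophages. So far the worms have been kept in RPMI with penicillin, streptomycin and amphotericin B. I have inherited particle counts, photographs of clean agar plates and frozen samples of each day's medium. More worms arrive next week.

These animals come out of a gut, so they could carry mycoplasma. Penicillin has no wall to attack in those bacteria, streptomycin is unreliable, and routine plates generally miss them. They can pass a 0.22 µm filter, add to my counts and activate macrophages through TLR2 without registering as endotoxin. Changing the purification will not reliably remove them. I will mark the old batches as having unknown mycoplasma status and test the frozen medium by PCR.

For the new worms, the first three steps matter most.

1. I will wash at 37 °C in 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. They get four 15-minute washes and three one-hour washes, each in fresh solution.
2. I will culture in serum-free RPMI with all four drugs at half those concentrations, renewed daily. Ciprofloxacin provides the mycoplasma control, and I cannot assume gentamicin would do.
3. Every day's harvest gets both mycoplasma PCR and plating. Only those passing both may be pooled.
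4. I will stop before motility falls or tissue deteriorates. Pig Ascaris lasts about three days, but I must establish this worm's limit and check that different days give similar vesicle activity.
5. I will measure endotoxin in the final preparation, since some is likely to remain, and multiply by the fraction of well volume added. Controls will include vesicles alone, vesicle-depleted fractions and processed worm-free medium.

I will report particles per gram, because a substantial share may not be vesicles.

Support for these doses is thin and comes from another species, and their effects on vesicles are unknown. Before adopting them, I will split the delivery into cultures with and without ciprofloxacin and compare mycoplasma results, motility and vesicle activity.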